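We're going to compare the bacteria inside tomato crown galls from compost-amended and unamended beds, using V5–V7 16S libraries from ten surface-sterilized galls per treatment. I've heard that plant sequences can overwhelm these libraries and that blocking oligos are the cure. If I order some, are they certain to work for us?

They will probably help, since yours is a tissue where they work. Co-amplified organelle genes take over 90% of tomato gall reads even after V5–V7 amplification and size selection. Blocking both chloroplast and mitochondrial templates multiplies the bacterial share by about twenty, with tomato still in the majority.

Use exact matches to tomato, each ending in a 3′ C3 spacer, in your first PCR. Experience elsewhere is mixed, with little benefit in maize embryos, so split a few extracts into blocked and unblocked libraries. Once sequencing confirms enrichment without consistent taxon losses, block all twenty.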